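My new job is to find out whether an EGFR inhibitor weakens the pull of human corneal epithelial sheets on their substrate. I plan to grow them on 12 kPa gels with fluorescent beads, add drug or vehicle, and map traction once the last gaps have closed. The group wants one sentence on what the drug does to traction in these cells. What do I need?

That sentence needs more than closed sheets. In a ureteric bud line on 25 kPa gels, U0126-treated cells pull less than controls at about 80% confluence but more at 100%, where control traction is nearly threefold lower and treated traction is unchanged. Whether corneal cells with my drug do likewise is unsettled, so I should check. I'll run vehicle and inhibitor at both coverages together, matching culture time and exposure. Then I'll plot absolute traction for all four, see which group changes, and write a separate conclusion for each coverage.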